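Why would taking something important away make so little difference? I have been reading about non-replicating HIV particles opened with a pore-forming peptide. At low peptide doses they still make DNA without IP6, a molecule that stabilises their protein shell. Leftover membrane may be holding the core together instead.

My other reading concerned bacteria swimming away from acid. A mutant missing one receptor can escape perfectly well even though that receptor contributes, because another covers for it. Filming the escape of cells missing both brings the overlap to light.

Both measurements seem to record that a job got done without recording what did it.

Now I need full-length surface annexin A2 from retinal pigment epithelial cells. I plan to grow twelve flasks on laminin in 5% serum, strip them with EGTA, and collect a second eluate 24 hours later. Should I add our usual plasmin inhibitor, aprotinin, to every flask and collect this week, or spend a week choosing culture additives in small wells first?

The quick option shuts one route to the clipped protein and trusts that there is no other. If there is, clipping will continue, just as DNA synthesis and escape do. Plasmin would be my IP6 or missing receptor, and another protease the substitute. I could lose much of the preparation and wrongly decide that plasmin was harmless.

In endothelial cultures, a chymotrypsin-like activity, probably from serum, can make most of the 33 kDa form, while plasmin makes a nearly identical fragment. Protection there takes chymostatin plus α2-antiplasmin. For my epithelial cells this is only a suspicion, but they get serum too.

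So I will do the small wells first. After stripping, they get no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, or both. I will blot with a C-terminal antibody beside lysate from stripped cells, and scale up whichever treatment leaves only faint signal below 36 kDa.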